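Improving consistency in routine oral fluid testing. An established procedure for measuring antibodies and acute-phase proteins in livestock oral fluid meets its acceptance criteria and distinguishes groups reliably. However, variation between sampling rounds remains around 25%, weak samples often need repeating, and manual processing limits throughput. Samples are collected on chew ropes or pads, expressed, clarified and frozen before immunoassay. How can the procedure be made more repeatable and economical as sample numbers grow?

Start by standardising collection, which usually contributes more variation than an established immunoassay. To check, run aliquots of one frozen pool in every round and collect duplicate ropes from several pens. A shifting pool implicates the assay, disagreeing ropes implicate collection or processing, and stability in both suggests real biological change.

1. Fix the device material, size, time of day and exposure, typically 20 to 30 minutes before feeding. Check analyte recovery before changing supplier.
2. Chill immediately, centrifuge consistently, for example at 3,000 g for 10 minutes at 4 °C, and freeze single-use aliquots, preferably at −80 °C.
3. Reduce repeats by using the lowest dilution that gives parallelism and 80 to 120% spike recovery. If samples remain weak, try overnight incubation or chemiluminescent detection. Also check the rope or pad, since absorbents can retain one protein while releasing another. Split fluid collected without an absorbent, pass portions through your current and alternative materials, and compare each analyte with an untouched portion. Choose for high, consistent recovery, even if that means different materials for different analytes.
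4. Store samples in barcoded 96-position racks, and use a multichannel pipette and plate washer. These usually pay back sooner than a robot.
5. Reserve reagent lots and chart low and high controls on every plate. Single wells can replace duplicates if their variation is consistently below about 10%.

Multiplexing becomes worthwhile when several analytes tolerate the same dilution and collection material. Normalising to total protein helps only if it demonstrably reduces variation, since inflammation can alter it too. Before switching, compare the old and revised procedures on about 30 to 40 samples, including weak ones.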